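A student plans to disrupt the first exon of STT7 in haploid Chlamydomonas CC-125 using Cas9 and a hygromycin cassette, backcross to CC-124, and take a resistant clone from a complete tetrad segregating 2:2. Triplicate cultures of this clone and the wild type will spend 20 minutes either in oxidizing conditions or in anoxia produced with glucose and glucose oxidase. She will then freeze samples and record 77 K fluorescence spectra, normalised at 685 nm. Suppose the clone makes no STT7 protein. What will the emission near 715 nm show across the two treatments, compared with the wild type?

Let's follow our cell from transformation. It could emerge diploid or with a large duplication, confusing the comparison. But it then passes through meiosis, where a diploid crossed to a haploid would rarely give four viable products segregating 2:2. A duplication might persist, but it couldn't replace the missing kinase.

Now we keep its plastoquinone pool oxidized for 20 minutes. In either strain, the mobile antenna sits with photosystem II. With glucose and glucose oxidase instead, oxygen disappears within minutes and the pool becomes reduced. A wild-type cell activates STT7, phosphorylates its antenna and moves it to photosystem I, comfortably within 20 minutes. Our mutant experiences the same reduction but cannot respond that way.

Could the wild type slip back during transfer? The oxidase travels with it, and reversal takes minutes, so freezing within seconds preserves its state.

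With spectra normalised at 685 nm, we should see the wild type's 715 nm emission rise clearly under anoxia, marking state 2. The clone's two spectra will nearly overlap, close to the oxidized wild type and well below the anoxic one, because it remains locked in state 1.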